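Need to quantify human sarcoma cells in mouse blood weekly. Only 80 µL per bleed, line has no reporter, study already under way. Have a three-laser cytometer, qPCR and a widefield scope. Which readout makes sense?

I'd use qPCR for human Alu repeats. Their huge copy number lets you detect about one cell's worth of DNA without a reporter or surface marker, and you can freeze samples and run each mouse's time course together.

Collect into EDTA, since heparin inhibits PCR, and keep the volume and bleed site constant. Promptly spin at about 500 g for 5 minutes, remove the plasma, wash once and freeze the pellet at −80 °C. This limits the contribution of free tumour DNA. If you've already banked whole blood, you can assay it, but treat it as a separate series measuring total human DNA.

Extract with a small-volume column kit, elute in 30 to 50 µL, and run 2 to 5 µL in triplicate with a published hydrolysis probe assay. Include a mouse single-copy target to flag poor extraction or inhibition. For standards, spike 0, 1, 3, 10, 100 and 1,000 cells of your own line into 80 µL of naive blood and process them identically, with extra replicates at the low end. Report cell equivalents per bleed.

Human contamination will set your detection limit, so use filter tips, work away from the cultures and include extraction blanks. Alu water controls often amplify late, so set the cutoff from several naive blood samples. Expect some negatives, since 10 cells per mL averages less than one per bleed. Group trends will be more reliable than individual points.

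Flow is better if counts reach dozens per bleed or you need viability or phenotype. Use human HLA-ABC, mouse CD45, a viability dye and counting beads, checking first that your line expresses HLA. Keep the microscope for confirming intact cells in the larger terminal bleed with a human-specific nuclear antibody.

Start banking pellets at the next bleed while you validate. Also check your approved blood volume, as 80 µL weekly is near the usual limit for a 20 g mouse.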